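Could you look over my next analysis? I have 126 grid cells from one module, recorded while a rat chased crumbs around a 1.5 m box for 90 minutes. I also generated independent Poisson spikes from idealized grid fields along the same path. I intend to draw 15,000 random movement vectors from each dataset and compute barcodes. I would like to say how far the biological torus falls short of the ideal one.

Your draw could create that shortfall. Recorded tori largely disappear in random vectors and emerge in highly active ones, while Poisson tori behave oppositely. Make your main analysis three datasets under two rules.

First, build the third dataset. Find your spike spectra's peaks, probably near 4 and 8 Hz. Sum cosines at those frequencies, rectify, scale to a mean of one, and multiply every model cell's rate by this signal before generating spikes. This control should respond to selection as your rat's cells do.

Next, give each dataset two subsets: your 15,000 random vectors and the 15,000 with the highest mean activity. Put all six through the same six-component projection, density-based reduction to 1,200 points and persistent homology. Look for two H1 bars and one H2 bar that coexist and outlast those from shuffles.

Finally, repeat over about 20 simulations and draws, and show all six conditions together. If the ranking flips, report the flip as your finding. Its size and mechanism are not well established, so rely on your own repeats and control.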